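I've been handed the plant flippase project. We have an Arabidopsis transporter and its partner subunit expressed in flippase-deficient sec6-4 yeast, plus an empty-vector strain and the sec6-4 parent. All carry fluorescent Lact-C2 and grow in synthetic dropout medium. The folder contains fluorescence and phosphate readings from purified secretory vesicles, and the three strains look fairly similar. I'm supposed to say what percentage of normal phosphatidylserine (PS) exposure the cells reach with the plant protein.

Before I calculate a percentage, I need to know what zero looks like. PS-free vesicles carry some signal, perhaps two-thirds of the parent's in synthetic medium. If so, dividing by the parent would credit a strain with no exposed PS as two-thirds normal, and every difference would shrink threefold. The empty-vector strain can't define zero, since it may still expose PS. Nor can I just plug in two-thirds, which is a weakly supported figure with no known cause.

So my first job is to get sec6-4 cho1Δ, which cannot make PS, with the same probe and empty vectors. I'll grow all four strains side by side with 1 mM ethanolamine to meet its requirement. Rich medium should give less background, but I need plasmid selection. The cho1Δ culture therefore goes in the same dropout medium, since a rich-medium value would mislead me. I'll add a binding-dead probe control if we have one.

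I'll hold the cultures at 37 °C for two hours and check viability. Then I'll lyse spheroplasts, spin at 13,000g, pellet the supernatant at 100,000g, and float the membranes through 15–30% Nycodenz, keeping 0.1 M NaCl present. Each fraction gets a fluorescence reading and a phospholipid phosphate assay. The lipid peak must track Pma1 and vanish without the shift, or I can't use that strain. My fluorescence-to-phospholipid ratios will come from the peak and adjoining fractions.

For both the plant and empty-vector strains, I'll compute (strain − cho1Δ) / (parent − cho1Δ) within each independent preparation. Subtraction will widen the error bars, so I'll show them and test both strains against each control and each other. Anything matching cho1Δ has no detectable exposure. If parent and cho1Δ overlap, I have no answer.

My report should say that I examined only low-density vesicles and assumed uniform background and linearity, neither of them established. To claim restored flipping, I'll also need total vesicle PS, because supply might have changed.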